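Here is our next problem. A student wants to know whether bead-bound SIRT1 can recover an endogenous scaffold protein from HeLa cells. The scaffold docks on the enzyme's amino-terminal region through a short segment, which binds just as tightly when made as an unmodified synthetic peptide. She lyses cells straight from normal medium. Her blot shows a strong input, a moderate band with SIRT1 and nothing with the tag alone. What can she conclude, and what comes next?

The unmodified peptide binds tightly, and that tells you this contact needs no acyl group. Why do we care? When a deacylase grips its prey through an acylated lysine, enzymes in the cell can remove that handle before you harvest. You then see plenty of input and little capture, and you would grow the cells with nicotinamide beforehand, next to untreated controls. Her scaffold has no such handle to lose. Normal cultures are the right material, and a day of inhibitor would add an unnecessary variable.

So she can read the blot at face value. Immobilized SIRT1 recovers the scaffold, and the tag does not account for it. She should repeat the experiment with fresh cultures, keep the amounts of bait and control protein matched, and load a known fraction of the input so she can calculate recovery. If she wants to know whether the two endogenous proteins associate, she can go on to co-immunoprecipitation. Notice that her conclusion concerns binding. Nothing here says that the scaffold is a substrate.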